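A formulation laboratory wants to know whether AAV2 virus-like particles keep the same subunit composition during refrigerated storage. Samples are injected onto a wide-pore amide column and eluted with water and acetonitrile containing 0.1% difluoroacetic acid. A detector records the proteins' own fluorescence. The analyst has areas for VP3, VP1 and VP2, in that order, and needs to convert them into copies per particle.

Begin with the signal. A protein with n copies and W tryptophans gives an area A approximately proportional to nW. Since a capsid has 60 subunits, nᵢ = 60 × (Aᵢ/Wᵢ) / Σ(Aⱼ/Wⱼ).

This assumes that each area belongs to one protein. Suppose overlap moves a net area d from VP1 to VP2. The measured ratio becomes (A₁ − d)/(A₂ + d), while the sum stays fixed. An initially larger VP1 peak appears smaller once d exceeds half their difference. Because d recurs with every injection, replicates agree, and dividing by W cannot remove it.

Reducing d therefore requires better separation. Partitioning into the column's water-rich layer is considered exothermic, so heating weakens retention, and for AAV2 the pair crowds together. At 60 °C, the ratio can roughly halve with three peaks still visible.

It follows that the analyst should run near 25 °C with a shallow gradient before applying the formula. That temperature is not a proven optimum, so check resolution, recovery and carryover at 25, 45 and 60 °C. Opposite area changes with a steady sum reveal d changing.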